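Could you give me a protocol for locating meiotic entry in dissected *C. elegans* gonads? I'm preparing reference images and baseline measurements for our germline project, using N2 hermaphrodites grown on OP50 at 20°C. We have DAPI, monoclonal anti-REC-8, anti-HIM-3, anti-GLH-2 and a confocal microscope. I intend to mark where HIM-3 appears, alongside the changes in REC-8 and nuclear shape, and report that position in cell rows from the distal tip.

Your panel is the right one. HIM-3 gives a misleading negative in *gld-1(q485) gls-1(ef8)* mutants, which enter meiosis without staining for it. N2 is wild type, where HIM-3 appears as nucleoplasmic REC-8 falls and crescents form, so proceed as you intend.

1. Pick mid-L4 hermaphrodites onto fresh plates and keep them at 20°C for 24 hours. This gives you adults of matched age.
2. Immobilize the worms in dissection buffer and cut near the pharynx to release the gonads. Keep arms with an intact distal tip, since every count starts there.
3. Fix, permeabilize and block the tissue by your lab's usual gonad procedure, keeping it wet during solution changes.
4. Apply monoclonal anti-REC-8 at 1:20 and anti-HIM-3 at 1:200. Use anti-GLH-2 at 1:200 as the routine penetration control, adjusting dilutions to suit your stocks.
5. Wash, then add the matching secondary antibodies at 1:500. Wash again, counterstain with DAPI and mount.
6. Collect stacks through the full depth of each distal arm, from the tip to well beyond the crescent-shaped nuclei. Hold the imaging settings constant between gonads.
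7. Follow the nuclei away from the tip. You will first pass round nuclei with strong nucleoplasmic REC-8. Mark the boundary where that signal falls, HIM-3 appears on the chromosomes and the DAPI-stained chromatin forms crescents. Some REC-8 can remain beyond this point.
8. Count the cell rows between the tip and the boundary. Place the boundary at the start of a zone of meiotic nuclei, passing over any isolated early one, and apply the same rule to every arm.
9. Record one value per gonad and summarize the mean, the spread and the number of gonads scored.

Choose a gonad close to the mean for your reference image, and report the baseline as the position of meiotic entry scored by HIM-3, REC-8 and DAPI.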